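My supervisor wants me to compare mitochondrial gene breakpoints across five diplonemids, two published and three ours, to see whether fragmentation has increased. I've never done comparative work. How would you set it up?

I'd map every breakpoint onto a shared alignment for each gene, then place gains and losses on a species tree. Module counts show which species is more fragmented, but you need the tree to say whether fragmentation increased.

1. Collect mature transcripts and mitochondrial genomic sequences for the genes found in all five species. Start with cox1, which aligns well and has nine well-described modules in Diplonema papillatum.
2. Define modules the same way in all five. Match transcripts to genomic contigs with blastn, using a word size of 7 and low-complexity filtering off. Reproducing the published boundaries first is a good test of your method.
3. Inspect unmatched stretches, which may be added Us, clustered substitution edits or tiny modules. Dense editing at a module end cuts the match short and can mimic an extra module, so check the published species too. Extend both neighbours into their genomic flanks without gaps, allowing genomic A read as G and C read as T. If that fits, enlarge the existing module, though a few bases can fit by chance. Otherwise search the contigs and raw DNA reads with the same tolerance, and leave the stretch unassigned until you find its source.
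4. Translate with genetic code 4, align the proteins with MAFFT L-INS-i, and convert to codon alignments with PAL2NAL. Leave out the rRNAs at first, as they align poorly.
5. Make a spreadsheet with one row per breakpoint position, scored present, absent or unknown for each species. Score absent only when one continuous genomic module spans the site. I'd treat positions within about six nucleotides as shared, then check that zero and fifteen give the same conclusion.
6. Use a published rooted phylogeny, or build an 18S tree in IQ-TREE with additional diplonemids and kinetoplastid outgroups. Map the changes by parsimony, by hand or in Mesquite.
7. Report breakpoints per kilobase of shared alignment, and draw each gene as a bar with breakpoint ticks beside the tree.

The main trap is uneven data quality, because a poorer assembly loses small modules and can look less fragmented. With five species, keep the conclusions descriptive, and expect the direction of changes at the root to be ambiguous. If all five are close relatives, adding a published hemistasiid such as Hemistasia phaeocysticola gives a useful contrast, since its genes are much more finely split.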